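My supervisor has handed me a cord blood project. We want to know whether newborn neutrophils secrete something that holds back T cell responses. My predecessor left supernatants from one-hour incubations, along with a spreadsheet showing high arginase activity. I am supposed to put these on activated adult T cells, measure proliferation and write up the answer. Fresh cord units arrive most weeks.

What can one hour of conditioning tell me? Human neutrophils can release a small T cell stimulant almost immediately, while suppression through arginase takes around 48 to 72 hours of conditioning to win out. These tubes may well increase division with no inhibitor present. If I stopped there, I might wrongly conclude that newborn cells cannot suppress. The spreadsheet only tells me what the enzyme does under ideal assay conditions.

So I need fresh units, each split for collection at half an hour and at one, two and three days. I will cover 0.25 to 5 million cells/ml and duplicate everything with 1 mM nor-NOHA added at plating. I will measure arginine at each collection and include inhibitor-only and arginine-free wells.

After dividing proliferation by the responder's activated medium control, I can read available stimulation from the inhibited series and the arginase effect from the gap between series. I cannot assume cord cells keep the same schedule, which is thinly documented anyway. My write-up will state whether and when the uninhibited curve crosses below control.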